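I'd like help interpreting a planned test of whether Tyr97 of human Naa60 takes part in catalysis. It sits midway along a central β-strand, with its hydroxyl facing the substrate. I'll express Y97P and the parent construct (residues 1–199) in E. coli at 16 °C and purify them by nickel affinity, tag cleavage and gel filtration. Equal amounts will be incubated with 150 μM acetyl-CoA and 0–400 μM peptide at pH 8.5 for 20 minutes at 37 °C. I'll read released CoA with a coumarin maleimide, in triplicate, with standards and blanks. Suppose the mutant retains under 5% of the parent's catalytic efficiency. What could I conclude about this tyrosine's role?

Let's follow the protein through and ask what each step does to it, beginning with the substitution. Proline removes the hydroxyl and aromatic ring, but it also removes a backbone NH and locks the backbone at an angle poorly suited to a β-strand. In the middle of a central strand, we expect it to disrupt the sheet that supports the active site. That commonly costs several kilocalories per mole, easily enough to explain a twentyfold loss of activity.

Would our handling protect us? Expression at 16 °C and a tag can keep a marginal protein soluble. Nickel resin selects for the tag, and cleavage then removes any help it gave. Gel filtration excludes large aggregates but can pass a distorted monomer. We then warm the protein to 37 °C for 20 minutes, where it may unfold or stick to the tube. Equal amounts therefore need not mean equal amounts of folded enzyme.

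Next we consider the assay chemistry. At pH 8.5, acetyl-CoA slowly hydrolyses, released CoA can oxidise, and the maleimide can hydrolyse or label protein cysteines and any thiol reductant. Provided we add the dye after stopping the reaction, matched blanks and standards should cover most of this. The peptide and buffer are shared, and these effects are very unlikely to produce a mutant-specific 95% loss.

We could conclude only that Naa60 does not tolerate proline at position 97. Structural damage is the likeliest explanation, and we would expect this result whether or not the tyrosine takes part in catalysis. We should make Y97F, which removes just the hydroxyl, with Y97A as a companion, and compare their folding and melting curves with the parent's in assay buffer. A large fall in kcat for well-folded Y97F would support a catalytic role for the hydroxyl, while near-normal activity would argue against one.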